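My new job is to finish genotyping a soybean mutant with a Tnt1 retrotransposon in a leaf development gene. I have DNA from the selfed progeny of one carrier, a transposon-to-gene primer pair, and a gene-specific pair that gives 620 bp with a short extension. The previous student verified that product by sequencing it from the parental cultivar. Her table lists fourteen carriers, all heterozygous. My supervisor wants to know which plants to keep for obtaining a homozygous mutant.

I should sequence the 620 bp product from the fourteen carriers before discarding anything. Most soybean genes have a duplicate left by ancient genome doubling. In the cultivar, the exact primer match can dominate and give a spotless read. In a homozygous mutant, Tnt1 makes both alleles too long for this program, so the duplicate could take over and mimic a heterozygote. I would expect four or five homozygotes here, and the chance of none is (2/3)^14, about 0.3%.

I'll align the gene with its relatives, mark the differences inside the amplicon, and check each trace there, using the genomic part of the transposon junction to confirm which copy was hit. Plants reading consistently as the duplicate are my probable homozygotes. New primers with more discriminating 3' ends should give nothing from them while still amplifying from true heterozygotes.

If all fourteen read as the target gene, the calls stand and my suspicion moves to the insertion. I'd then test both its ends and look for another allele, without declaring the gene essential.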